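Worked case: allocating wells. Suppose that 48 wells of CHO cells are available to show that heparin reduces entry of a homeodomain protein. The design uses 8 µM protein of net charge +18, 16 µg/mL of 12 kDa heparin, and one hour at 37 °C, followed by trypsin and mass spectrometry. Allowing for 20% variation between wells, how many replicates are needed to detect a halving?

A power calculation takes the expected effect on trust. This one relies on a many-site inhibitor being a simple sink. When its targets outnumber its sites, however, such a molecule can bundle them into particles that cells readily engulf.

The chain concentration is 16/12 = 1.33 µM, so the protein-to-chain ratio, R, is 6. The capacity of a chain, n, is about 55/18, or 3. With R above n, there may be no halving to detect, and all 48 wells could go to measuring an increase precisely.

Scarce long-chain heparin can multiply uptake, probably through endocytosis of aggregates, whereas excess heparin inhibits it. Low doses inhibit in some systems too, so the crossover must be located before replication is fixed. Spend twelve wells on duplicates at 0, 4, 16, 32, 96 and 150 µg/mL, checking the mixtures by light scattering. Reserve twelve to examine any rise, which should reverse at 4 °C, relative to a cold control, and be absent with a 20-residue fragment. Then choose an inhibitory dose with R no greater than n/3, here at least 96 µg/mL, and calculate replicates from the effect at that dose.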